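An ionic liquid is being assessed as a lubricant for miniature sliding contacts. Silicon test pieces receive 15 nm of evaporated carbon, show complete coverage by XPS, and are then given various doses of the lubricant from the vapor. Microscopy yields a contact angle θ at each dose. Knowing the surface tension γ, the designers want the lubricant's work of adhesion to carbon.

Adhesion follows from W = γ(1 + cos θ), for whatever surface exists after dosing. If the liquid displaces carbon, uncovering a fraction f of the support in fine patches, then ideally

W = (1 − f)W_carbon + fW_support.

Thus W reliably represents carbon only when f is zero, which the earlier XPS established only before exposure. Inspect every dose by SEM for exposed support, cross-check for 15 nm AFM steps, and use only doses below the first damage. Similar coatings on indium tin oxide can open by 100–200 monolayers, but silicon's limit needs its own measurement.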